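A seal biologist might reasonably suppose that an animal at sea is either travelling or searching. Yet seals search both tightly and loosely. A model offering only two labels assigns much of the loose searching to travel, so animals that hunt over wide areas appear to forage less.

Microbiologists estimate how strongly cells favour one oxygen isotope by modelling cultures in labelled water. The answer should be independent of the label, but can shift with it, probably because the model misses some oxygen exchange. Both models can fit well while storing an omitted process under another name.

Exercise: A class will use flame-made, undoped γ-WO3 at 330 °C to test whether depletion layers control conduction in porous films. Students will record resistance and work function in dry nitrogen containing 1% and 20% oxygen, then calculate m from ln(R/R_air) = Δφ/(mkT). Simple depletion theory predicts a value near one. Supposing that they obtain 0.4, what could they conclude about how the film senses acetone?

Solution: They could conclude very little. Their analysis offers one label, band bending, for everything that oxygen does to work function. Surface dipoles are left out, as loose searching was, and m must accommodate them, as the isotope estimate probably accommodates exchange. A dipole shift opposing the band bending would lower m, and the class might wrongly reject depletion control. Two points always fit a line, so nothing would warn them.

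The biologist can add a third category, but these readings cannot determine an additional term. More measurements are needed.

On this film, a dry oxygen series can trace a curve that turns back on itself, possibly owing to molecular adsorption, so it is no automatic measure of band bending. Add intermediate oxygen levels and a return sweep, and require reversible rises in both signals, with ln R linear in φ. Failing that, show the points without a line. Then measure acetone from sub-ppm levels to tens of ppm in dry air at constant oxygen. That series can still be log-linear, and its own m is the one to compare with theory.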